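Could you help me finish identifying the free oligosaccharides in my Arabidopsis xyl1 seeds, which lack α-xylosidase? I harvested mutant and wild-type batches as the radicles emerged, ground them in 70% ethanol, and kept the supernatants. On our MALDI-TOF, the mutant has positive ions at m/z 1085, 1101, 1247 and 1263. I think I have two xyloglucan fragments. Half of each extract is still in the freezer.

You may have as many as four compounds. The peaks at 1085 and 1247 fit sodiated Hex₄Pent₃ and Hex₅Pent₃. Their heavier partners could be potassium adducts, but germinating xyl1 seeds can also hold substantial amounts of oxidized sugars. Swapping sodium for potassium adds 15.974 Da and gaining oxygen adds 15.995 Da, which routine MALDI-TOF cannot resolve.

Dry your frozen extracts, take them up in water, and run size-exclusion LC in 50 mM ammonium formate with 0.1% formic acid, using high-resolution negative-mode electrospray. Deprotonated ions carry no metal, so a surviving shift points to oxygen. Extract traces for 1061.341 and 1223.394, and crucially for their oxidized partners, 1077.336 and 1239.389.

Next, fragment the heavier ions. A normal 4-substituted reducing-end hexose loses 120 Da across the ring. Losses of 136 Da, giving 941 and 1103 respectively, put the oxygen on that residue. Keep any assignment without good fragments tentative.

Process an unmodified standard alongside fresh tissue to check for handling artifacts. Report each form separately, and use standards before quoting molar proportions, since oxidized sugars may ionize better.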